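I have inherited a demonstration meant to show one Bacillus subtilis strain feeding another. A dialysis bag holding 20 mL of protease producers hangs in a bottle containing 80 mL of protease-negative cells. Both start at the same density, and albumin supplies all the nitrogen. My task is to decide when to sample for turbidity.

Any turbidity will come from digestion products made inside the bag and consumed throughout the bottle. At matched densities, volumes give the non-producer share: 80/(80 + 20) = 0.8. That could starve both strains, however late I sample. I will put producers outside, lowering it to 0.2.

Results elsewhere vary, and some species' mixtures catch up or even yield more. So I will keep the new arrangement, try several ratios and albumin levels, include a cell-free bag, and track each to its plateau before choosing sampling times.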